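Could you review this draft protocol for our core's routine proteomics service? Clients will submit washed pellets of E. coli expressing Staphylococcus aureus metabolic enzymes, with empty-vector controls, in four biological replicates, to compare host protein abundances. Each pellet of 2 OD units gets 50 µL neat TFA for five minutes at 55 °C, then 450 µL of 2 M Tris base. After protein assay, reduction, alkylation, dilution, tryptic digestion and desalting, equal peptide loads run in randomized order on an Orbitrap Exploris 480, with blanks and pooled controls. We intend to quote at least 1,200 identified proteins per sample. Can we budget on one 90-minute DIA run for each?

An identification requires enough of a protein's peptides to reach the detector and give distinguishable fragment signals. We could therefore fall short through failed extraction, failed digestion or host peptides being swamped, however well the instrument performs.

We can start with extraction. A tough staphylococcal wall would deserve thought, but only the enzymes come from S. aureus. The cells are E. coli, which neat TFA dissolves readily. Two OD units should contain a few hundred micrograms of protein, and we need about a microgram or less per injection, so even poor recovery leaves plenty.

For digestion, we need the acid neutralized. Our 50 µL of TFA is about 0.65 mmol, against 0.90 mmol of Tris. That leaves 0.25 mmol of free base and a pH near 7.7 at room temperature, which suits trypsin. The salt concentration is high, but we already dilute before digestion and desalt afterward.

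Overexpression could make host proteins look scarce, because the recombinant enzyme takes up part of a fixed peptide load. Even if it made up half the protein, though, we would lose only twofold in host signal across a proteome spanning several orders of magnitude, and its peptides would crowd only some retention times and isolation windows. A 90-minute DIA run on an Exploris 480 ordinarily identifies around 2,000 or more E. coli proteins, so losing the faintest still leaves us well above 1,200. The same dilution could resemble general repression relative to the empty vector, but it is a shared shift that routine median normalization removes. Carryover and drift could also mimic abundance differences, and our blanks, pooled controls and randomized order already cover those.

The risk of missing the quoted count is low. We can budget one 90-minute DIA run per sample and use the protocol as drafted.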